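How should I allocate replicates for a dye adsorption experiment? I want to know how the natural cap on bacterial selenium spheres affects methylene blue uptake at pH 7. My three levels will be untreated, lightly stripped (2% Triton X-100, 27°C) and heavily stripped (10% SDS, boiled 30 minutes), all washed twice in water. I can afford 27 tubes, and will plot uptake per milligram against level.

**Best answer:** Your horizontal axis ranks treatments by severity and takes that rank as a description of the particles. But altering a coating can change both its chemistry and its ability to prevent clumping, and the two needn't move together. Replication only makes such a confounded comparison more precise.

Here, the lightly stripped sample could be the most clumped. If clumping hides surface from the dye, uptake will fall, and you could conclude that a tiny portion of the cap does much of the binding.

Although Triton removes less of this lipid-rich cap than boiling SDS, it can aggregate the spheres more. After SDS, diameter may stay put or grow stepwise as cap is lost. That conflict is unexplained and occurs even within a strain. With results mixed across laboratories, you need to establish the order for your own material.

Use your 27 tubes as three independent batches, each split three ways and measured in triplicate. Reserve extra particles from all nine preparations. Pellet them, keep the supernatant apart, and assay lipid, protein and carbohydrate per milligram dry weight. Separately record diameter, polydispersity and zeta potential, and check for clusters by electron microscopy. Plot uptake against measured composition, and credit a difference to the cap only where aggregation is comparable and you have ruled out retained detergent, since negatively charged SDS may stay on the spheres and bind methylene blue itself.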